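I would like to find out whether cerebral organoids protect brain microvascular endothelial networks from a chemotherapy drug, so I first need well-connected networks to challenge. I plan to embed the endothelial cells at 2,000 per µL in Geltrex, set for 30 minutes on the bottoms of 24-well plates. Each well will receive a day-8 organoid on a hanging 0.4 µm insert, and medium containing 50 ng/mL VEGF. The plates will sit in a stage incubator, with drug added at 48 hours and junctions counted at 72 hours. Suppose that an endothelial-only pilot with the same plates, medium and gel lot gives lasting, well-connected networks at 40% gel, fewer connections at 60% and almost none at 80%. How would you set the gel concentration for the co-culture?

Your pilot points to 40%, so the question is whether adding an organoid would change that choice.

Networks form when cells can pull on and remodel their matrix while it still bears their traction. Dense gel hinders connection, as your 60% and 80% results suggest, while very dilute gel can collapse or let cells settle into a sheet. Going below 40% might therefore give you less, and you already have the connectivity you need.

Could the organoid push 40% over that edge? Its proteases and growth factors can cross a 0.4 µm membrane, so faster gel breakdown is possible. However, it cannot touch, invade or pull on the gel, and one day-8 organoid is a small source diluted into a whole well for just three days. Raising the concentration would accept a demonstrated loss of connections to guard against a speculative one.

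The organoid could also consume nutrients or add to the VEGF signal, but denser gel would not obviously correct either effect. Lot variation and plate geometry are covered by your matched pilot, and the lasting networks argue against spontaneous regression before your count.

Finally, might 40% networks be too good to reveal protection? You are measuring loss after a drug challenge, so a well-connected starting point gives you more range. Changing the gel only in organoid wells would also confound protection with differences in matrix and drug access.

I would use 40% in every well, with and without organoids. I am fairly confident that you will have well-connected networks at 48 hours, although the pilot cannot tell you whether they will be protected. Judge the drug's effect against vehicle wells for each culture condition, so that extra growth caused by the organoid is not mistaken for protection.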